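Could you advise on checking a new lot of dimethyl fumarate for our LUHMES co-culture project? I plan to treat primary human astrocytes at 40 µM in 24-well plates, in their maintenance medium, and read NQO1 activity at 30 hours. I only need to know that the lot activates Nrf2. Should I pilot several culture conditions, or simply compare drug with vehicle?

You are adding a stimulus to cells in a complex mixture, so I would ask whether the mixture stimulates them already, which would shrink the apparent effect. Legume researchers meet this when the little nitrate in their routine feed represses the very genes they mean to repress with a larger dose.

For astrocytes, the known offender is Advanced DMEM/F12-based neuronal medium, which can lift basal Nrf2 activity and erase drug induction in co-culture. There you would try Neurobasal/B-27 first. But your cells stay in maintenance medium, where this drug does raise NQO1. Take the simple route: compare 40 µM with matched vehicle at 30 hours, and report the fold induction.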